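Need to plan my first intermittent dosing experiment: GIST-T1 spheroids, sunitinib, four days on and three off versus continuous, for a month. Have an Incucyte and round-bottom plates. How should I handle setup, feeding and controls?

I'd grow one spheroid per well, feed every arm on the same days, and run a one-week pilot to choose seeding density and dose.

Check that your plates are ultra-low attachment. Try 500, 1,000 and 2,000 cells in 200 µL, spin at 200 g for three minutes, and allow three days to compact. Aim for about 300 µm across, adding 2.5% Matrigel if they stay loose. Test roughly 1 to 300 nM sunitinib, then choose one dose that halves growth and one that just stops it.

Use eight to ten wells per condition, fill the perimeter with PBS, and match DMSO at 0.1% or less. I'd include these arms:

- Vehicle gives baseline growth, although it may plateau before day 28.
- Continuous and intermittent treatment at each dose give your main comparison.
- Continuous treatment at four-sevenths of each dose matches nominal exposure, separating schedule from total drug.
- Four days of treatment followed by permanent washout shows how well they recover.

Dose on Monday, feed on Wednesday and wash out on Friday, so the break falls over the weekend. Half changes are fine for feeding, but washout needs four or five exchanges of 150 µL, leaving under 0.5% of the drug in the medium. Wait 30 minutes before the last, because sunitinib accumulates in lysosomes and leaches out. Wash every arm identically with its appropriate medium, pipetting slowly against the wall. On Mondays, restart the intermittent wells with a half change at twice the final concentration.

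Image in brightfield every six hours, using the spheroid module if available, and normalise each area to day zero. Size can hide a dead core, so finish with CellTiter-Glo 3D. Read separate plates on days 25 and 28 to capture both suppression and rebound, and aim for three independent runs. If the two schedules look alike, KIT may have stayed inhibited through the break. Check by blotting phospho-KIT and total KIT in spheroids pooled before Monday's dose, alongside vehicle and continuous controls.

If you add a death dye, choose red, since sunitinib fluoresces green. Practise the washes on spare spheroids first, as they are easily aspirated.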